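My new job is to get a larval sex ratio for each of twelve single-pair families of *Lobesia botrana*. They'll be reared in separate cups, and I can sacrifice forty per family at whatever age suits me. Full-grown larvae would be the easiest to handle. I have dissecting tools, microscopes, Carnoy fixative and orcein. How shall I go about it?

Sex chromatin is tempting, but it identifies one class by a sign and the other by default. Any age at which the sign is faint will swell the default class. Nor can I assume that bigger cells display it better.

My default class would be males, so choosing the wrong age could make ordinary families look short of daughters. In this moth, the convenient age is the wrong one. Females have a clear W body as third instars, but it is tiny or lacking in large fifth-instar nuclei, and in pieces by adulthood. Good staining won't rescue a late negative.

I'll therefore sample third instars, fix the Malpighian tubules briefly, and stain with 1.5% lactic acetic orcein. I'll inspect many nuclei each, calling blanks male only if independently sexed females of that stage reliably show the body. Any larvae that grow past that window I'll sex by their gonads.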